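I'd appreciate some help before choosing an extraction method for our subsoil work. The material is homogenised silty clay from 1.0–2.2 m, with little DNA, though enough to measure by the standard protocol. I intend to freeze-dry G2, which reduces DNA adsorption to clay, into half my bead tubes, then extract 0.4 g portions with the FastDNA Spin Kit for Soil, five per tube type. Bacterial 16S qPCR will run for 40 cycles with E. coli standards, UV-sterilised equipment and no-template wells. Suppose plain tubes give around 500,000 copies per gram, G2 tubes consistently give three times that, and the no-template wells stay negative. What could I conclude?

The difference first needs converting to copies per tube. A 0.4 g portion gives 200,000 copies in a plain tube and 600,000 with G2, so any artefact must explain an extra 400,000.

Bacterial DNA in the beads, buffers, binding matrix or elution water is one candidate, and no-template wells would miss it because they bypass extraction. However, such backgrounds are typically, as a rough estimate, tens to thousands of copies per extraction. They are also shared by both tube types, as are the weighing tools and plasticware. Even if G2 protected all that background from adsorption, it would fall well short.

G2 and its freeze-drying deserve separate attention because they affect only one group. The excess corresponds to roughly 100,000 bacteria, or half a nanogram of bacterial DNA, in every treated tube. Stray material from the dryer or handling is unlikely to supply that consistently. A substantially contaminated G2 stock could, but that would be a faulty reagent rather than ordinary background. Although G2 is DNA-based, carryover alone should not register in a specific bacterial 16S assay.

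The remaining possibility is altered amplification. Humic substances, residual salts or carried-over G2 could affect PCR, but the plain extracts would need an extra delay of about 1.6 cycles. Deep subsoil is usually low in organic matter, both groups receive the same washes, and excess G2 would more likely suppress the signal. Any calibration bias from the E. coli standards largely cancels in the ratio.

The reasonable conclusion is that G2 recovers about three times as much amplifiable bacterial DNA from this clay, consistent with reduced adsorption, and is the better choice. A soil-free extraction of each tube type and a dilution check would cheaply confirm that reading. The counts describe recovered gene copies, so they do not establish complete recovery or the number of living cells.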